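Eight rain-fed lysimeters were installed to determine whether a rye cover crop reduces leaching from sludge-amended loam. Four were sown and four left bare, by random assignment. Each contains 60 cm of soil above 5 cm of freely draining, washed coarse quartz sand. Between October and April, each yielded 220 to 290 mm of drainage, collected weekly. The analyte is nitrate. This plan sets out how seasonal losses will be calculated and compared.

The collected water will be taken to represent what left the soil. A drained sand bed can undermine that assumption for strongly surface-active compounds such as PFOS, which accumulate at air-water interfaces and may need hundreds of millimetres of drainage to cross a bed this thin. Nitrate does not accumulate at those interfaces and sorbs negligibly to quartz, so it travels with the water.

The drainage needed to cross the bed is therefore just its thickness times its water content. Assuming a water content of 0.07, that is 3.5 mm, under 2% of the smallest seasonal total. The sand needs no retention model or extraction, and the standard load calculation applies.

1. Review blanks, calibration checks and sample storage records. Express all concentrations as milligrams of nitrate nitrogen per litre.
2. Multiply each weekly concentration by its drainage volume in litres. Sum these masses for each lysimeter and divide by its area in square metres. Multiply by 0.01 to convert mg/m² to kg/ha.
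3. Where a concentration is missing, interpolate between neighbouring collections and use the measured volume. Show whether reasonable alternative values would alter the conclusion.
4. Divide each unit's total mass by its total volume to obtain the flow-weighted concentration. Report drainage too, because rye can reduce losses by taking up both water and nitrogen.
5. Plot cumulative loss against date and against cumulative drainage for every unit.
6. Compare the four rye totals with the four bare totals using Welch's t-test. Give the mean difference, its 95% confidence interval and all individual values. Weekly samples will not be counted as independent replicates.

A lower load under rye will be interpreted as reduced nitrate leaching below 60 cm during this season, with the precision that four replicates allow.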